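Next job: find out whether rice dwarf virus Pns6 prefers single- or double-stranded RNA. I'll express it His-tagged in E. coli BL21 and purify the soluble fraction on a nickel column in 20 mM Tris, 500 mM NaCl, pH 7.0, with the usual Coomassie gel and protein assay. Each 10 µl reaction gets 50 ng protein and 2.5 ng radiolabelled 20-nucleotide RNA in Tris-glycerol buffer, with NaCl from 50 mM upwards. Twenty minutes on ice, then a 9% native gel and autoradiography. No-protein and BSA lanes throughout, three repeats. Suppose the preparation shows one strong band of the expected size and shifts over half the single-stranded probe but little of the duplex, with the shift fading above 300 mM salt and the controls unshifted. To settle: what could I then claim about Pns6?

The main alternative to consider is an E. coli protein carried through the nickel column. Hfq is the obvious candidate, since it binds both nickel resin and single-stranded RNA, and your BSA lane would not reveal it. The question is whether there could be enough.

Your 2.5 ng of 20-mer is roughly 0.4 pmol, or 40 nM, so shifting over half means binding at least 0.2 pmol. Taking Pns6 as roughly 60 kDa, 50 ng supplies about 0.85 pmol, which is sufficient if a quarter or more is active. Hfq hexamers, at about 67 kDa, would need to contribute around 13 ng, a quarter of the preparation, or half that if each bound two RNAs. That should be visible on a well-loaded Coomassie gel that retains small proteins. A contaminant at 1 to 2% would run out after shifting only a few percent of the probe, however tightly it bound. With this much RNA and one strong band, contamination is an unlikely explanation.

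The other question is whether the probes are fairly compared. At equal mass, a 20-base-pair duplex supplies half as many molecules, so there is more protein per duplex. Its weak shift therefore cannot be blamed on the protein running out.

You could reasonably claim that recombinant Pns6 binds this single-stranded RNA in preference to the duplex in vitro. The fading above 300 mM NaCl is consistent with a substantial electrostatic contribution. A protein titration with less probe would put a number on the preference, and additional sequences would show how general it is, but the qualitative conclusion stands.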